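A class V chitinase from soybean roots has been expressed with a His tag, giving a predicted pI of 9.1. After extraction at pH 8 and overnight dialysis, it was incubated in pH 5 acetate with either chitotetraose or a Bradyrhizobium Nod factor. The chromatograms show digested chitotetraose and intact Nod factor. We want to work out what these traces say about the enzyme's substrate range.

At low conversion, product accumulates as P = t × f[E] × kcat[S]/(Km + [S]), where f is the fraction of enzyme still functional. Handling affects f, while kcat and Km depend on both substrate and pH. A rapidly cleaved oligomer can thus give visible product while a genuine Nod factor substrate gives none. To interpret the blank trace, we must address both terms.

To protect f, extract cold at pH 7.5, further from the pI. Elute from nickel with 600 mM imidazole at that pH. Immediately add one volume of glycerol and enough 500 mM sodium acetate, pH 4.0, to reach pH 7.0, about 0.47 volumes as checked on blank buffer.

Imidazole is now 600/2.47, or roughly 240 mM. A further thousandfold dilution, if yield permits, leaves 0.24 mM, so skip dialysis and assay fresh.

To address the rate constants, use 25 mM potassium phosphate at pH 7.0, with an empty-vector control.

This explanation is plausible, but the remedy rests on one enzyme. Check the pH contribution by assaying one batch at pH 5, 6 and 7.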